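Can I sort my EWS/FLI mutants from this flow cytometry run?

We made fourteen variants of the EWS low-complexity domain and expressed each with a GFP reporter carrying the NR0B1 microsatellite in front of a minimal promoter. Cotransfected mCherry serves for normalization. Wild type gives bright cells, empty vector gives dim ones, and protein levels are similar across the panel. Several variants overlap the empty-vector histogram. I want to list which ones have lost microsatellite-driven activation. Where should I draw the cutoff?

Best answer: No cutoff on that reporter can establish inactivity. A mutant can barely activate an isolated repeat yet match wild type on the native promoter, while rescuing only some endogenous targets. Reading GFP does not restore the missing context.

Clone about 1.6 kb of the NR0B1 promoter, including the same repeat allele and the transcription start site, into a promoterless GFP vector. Run all fourteen variants on both designs with wild type, empty vector and an EWS-domain deletion. Include repeat-free versions to check that induction needs the microsatellite.

For each reporter separately, calculate F as GFP/mCherry divided by the empty-vector ratio. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Draw your cutoff from replicate variation in the deletion control. Variants that work on both are active, those that work on one are context-dependent, and those that fail both are inactive in these assays.

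The evidence for this discrepancy is narrow and its frequency is unknown. Check each class, including negatives, by depleting endogenous EWS/FLI, rescuing with the variant and sequencing RNA.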